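When vessels grown in a chip fail to carry fluid, a quick reader blames the chip. Yet the feed may be responsible. Medium conditioned by tumour cells gives usable tumour-like vessels at one-third strength, while larger shares deform them and make flow unreliable, probably through overstimulation.

Oilseed membranes can be misjudged too. Given the lipid lysophosphatidylcholine at natural levels, they mostly convert it to phosphatidylcholine. Given a large excess, they reportedly degrade it instead, for unknown reasons, and so appear poor at the conversion.

In both, an overdose makes a capable system look incapable. Apply that pattern to this problem.

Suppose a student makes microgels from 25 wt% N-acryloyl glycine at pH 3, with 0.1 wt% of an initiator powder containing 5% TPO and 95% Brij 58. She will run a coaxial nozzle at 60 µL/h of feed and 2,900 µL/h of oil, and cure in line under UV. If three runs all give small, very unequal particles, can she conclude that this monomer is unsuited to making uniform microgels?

All three runs share one dose, so their agreement says nothing about a lower one.

| Part | Vessels | Membranes | Microgels |
|---|---|---|---|
| Input in excess | Conditioned medium | Lipid | Initiator powder |
| What is lost | Reliable flow | Conversion | Uniform size |
| Wrongly blamed | Chip | Enzymes | Monomer |

She cannot draw that conclusion. This powder can destroy uniformity at 0.1 wt%, probably by a route of its own: its surfactant lowers interfacial tension until the nozzle jets.

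She should repeat the run at 0.001 wt%, dispersing 10 mg of powder in 10 g of water and adding 10 mg of this per gram of feed. Unlike the biologists, she must also ensure that the smaller dose finishes a cure. Keeping 25 wt% monomer and allowing 20 minutes of UV, or 1.0 mL of lit tubing at her flow, achieves that. She should then verify conversion by FTIR and measure 100 particles, aiming for a coefficient of variation under 10%.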